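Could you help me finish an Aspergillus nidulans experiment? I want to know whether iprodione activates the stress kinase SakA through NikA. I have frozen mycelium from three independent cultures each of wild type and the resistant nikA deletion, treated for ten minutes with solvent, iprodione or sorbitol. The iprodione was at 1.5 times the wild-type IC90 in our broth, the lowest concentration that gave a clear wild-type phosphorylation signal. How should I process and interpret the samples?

Your existing samples can answer the question. I would ask for more concentrations if you had used a large excess over the growth-inhibiting dose, since a resistant sensor mutant can then respond through another route and make the sensor seem dispensable. You are at 1.5 times the IC90, and at the lowest dose that clearly activates wild type. That is where dependence should be judged, so proceed with the usual comparison.

1. Grind each sample while frozen and divide the powder for protein and RNA. Include phosphatase inhibitors in the protein buffer, and process the strains side by side.
2. Blot for phosphorylated and total SakA, with both strains on each membrane. Calculate their ratio from unsaturated exposures.
3. Measure two or three established SakA target transcripts by qPCR, normalized to stable reference genes. This shows whether phosphorylation leads to a downstream response.
4. For every culture, divide the treated value by its solvent value. Compare the log ratios between strains and give confidence intervals. Also plot everything against solvent-treated wild type, since deleting a sensor can shift resting phosphorylation.
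5. Examine the sorbitol samples. A mutant that responds to osmotic shock has a functioning downstream pathway, which makes a missing drug response interpretable.
6. Draw the conclusion. If iprodione activates wild type alone while sorbitol activates both, the drug response requires NikA under your conditions. A reduced response supports a partial contribution, and an equal response means that NikA is dispensable for that readout.

Present the growth resistance as a separate observation, because growth and acute signaling need not agree. In the legend, give the dose both as a concentration and as a multiple of the IC90, along with culture age, broth and exposure time. You do not need to grow more mycelium for this claim.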